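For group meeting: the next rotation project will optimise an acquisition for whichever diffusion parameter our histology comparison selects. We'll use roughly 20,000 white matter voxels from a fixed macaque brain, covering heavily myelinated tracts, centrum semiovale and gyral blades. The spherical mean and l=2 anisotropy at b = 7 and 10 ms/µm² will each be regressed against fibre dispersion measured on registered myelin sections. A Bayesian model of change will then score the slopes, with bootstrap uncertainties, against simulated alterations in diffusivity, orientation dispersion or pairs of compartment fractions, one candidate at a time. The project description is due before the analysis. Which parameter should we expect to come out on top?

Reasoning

The obvious answer is orientation dispersion, since that is what the histology measures. What would it need in order to win? Spreading fibres out lowers the l=2 signal but leaves the spherical mean unchanged. So the dispersion candidate predicts a zero slope for the mean on both shells.

Will those slopes be zero? I need to ask what else the histological measure tracks. Low dispersion will mostly mark tightly packed, heavily myelinated tracts. Higher dispersion will mark centrum semiovale and gyral blades, where tissue composition also differs. Staining density may affect the dispersion estimate too. A simple regression carries all of this into its slopes.

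Would these shells notice? Yes. At such high b values, much of the extra-axonal signal has decayed, even in fixed tissue. The spherical mean largely follows the amount of restricted water. I therefore expect it to vary with dispersion, probably downwards.

Could noise hide that? Registration error will weaken the slopes, but broad regional differences should survive it. With 20,000 voxels, the bootstrap intervals will probably be narrow. Even a modest slope in the mean would then count heavily against pure dispersion.

Which candidate can move both measures? The model must pick just one. Exchanging intra-axonal for extra-axonal signal lowers the mean and the l=2 term together. A diffusivity change can also move both, but differences in packing seem the more natural source. Fixed tissue can also contain nearly immobile water. Exchange with that compartment could win if the mean rises instead.

I expect a pair of compartment fractions to come top, most likely intra-axonal falling as extra-axonal rises. I am fairly sure pure dispersion is at a disadvantage, and less sure of the pair. I would word the project provisionally around axonal signal fraction. Before optimising, I would repeat the regression with myelin stain density and region as covariates, since the winner may reflect anatomy that merely accompanies dispersion.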